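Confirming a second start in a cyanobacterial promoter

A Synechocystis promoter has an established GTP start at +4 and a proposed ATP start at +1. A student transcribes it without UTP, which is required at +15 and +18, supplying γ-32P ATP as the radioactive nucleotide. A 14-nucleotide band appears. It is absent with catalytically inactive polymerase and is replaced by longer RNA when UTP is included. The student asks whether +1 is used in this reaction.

The label sits on ATP's γ phosphate, which a transcript retains only when ATP is its first nucleotide. With body labeling, this template would be ambiguous, because chains from +4 could pass the stop at +15 and halt before +18, also measuring 14 nucleotides. Here those chains begin with GTP and are invisible, while the inactive-enzyme lane argues against labeling by a contaminating kinase.

Read the band in the usual way. Subtracting its length from the stop position gives 15 − 14 = 1, and the student can conclude that +1 is used.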